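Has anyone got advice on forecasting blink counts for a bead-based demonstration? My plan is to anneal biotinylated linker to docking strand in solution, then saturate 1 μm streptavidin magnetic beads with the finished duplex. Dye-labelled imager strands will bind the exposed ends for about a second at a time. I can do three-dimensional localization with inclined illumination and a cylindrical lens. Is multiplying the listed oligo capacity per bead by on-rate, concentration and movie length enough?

Measure one batch before relying on that product. When Dynabeads MyOne Streptavidin C1 are saturated with linker first and hybridized with docking strands afterward, imaging counts about a thousand times fewer sites than capacity. It is an open question whether preformed duplexes on streptavidin escape this. If yours do not, your forecast will be about three orders of magnitude too high. Preformed duplexes clicked onto PLL-g-PEG-coated carboxyl beads do roughly match surface-chemistry estimates, but that surface differs from yours too.

Start by recording whole beads and a noncomplementary control for 30 minutes, using 500 pM imager and 100 ms frames. Dilute the imager if spots overlap.

Next, assign localizations to beads with the DBSCAN clustering algorithm. Leave out misshapen clusters and state what fraction of beads look like background. Combine localizations from consecutive frames into single events, splitting any groups separated by more than the mean lateral uncertainty. Subtracting the control gives E, the events per bead.

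For a first site number, divide E by on-rate, concentration and duration. Taking 10⁶ M⁻¹ s⁻¹ from DNA origami, that is E/0.9 at the settings above. For the final number, simulate sites binding at that on-rate and releasing at 1 s⁻¹, and vary their number until you reproduce each bead's E. Report these as origami-equivalent accessible sites, since slower binding or undetected events would reduce the figure.

Now compare it with the listed capacity. If they are close, keep your original calculation. If yours is far lower, measure total docking strand loading with a bulk assay. A low result means the coupling needs work. A high result puts the gap in access, kinetics or detection, and I would first try subsaturating loading or a longer spacer, then recount. In either of those cases, forecast the demonstration from your measured sites and the on-rate you used to fit them.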